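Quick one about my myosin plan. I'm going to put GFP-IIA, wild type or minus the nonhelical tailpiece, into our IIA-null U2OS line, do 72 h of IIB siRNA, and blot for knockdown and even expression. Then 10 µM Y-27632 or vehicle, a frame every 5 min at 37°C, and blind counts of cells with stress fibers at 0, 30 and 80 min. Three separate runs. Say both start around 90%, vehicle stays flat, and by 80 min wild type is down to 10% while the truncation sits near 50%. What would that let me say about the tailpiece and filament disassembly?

Y-27632 inhibits ROCK, allowing the regulatory light chain to be dephosphorylated, which favours myosin filament disassembly. With endogenous IIA absent and IIB depleted, there is little native myosin to co-assemble with the constructs and mask their behaviour. Matched expression and flat vehicle curves would also make unequal dosage, bleaching or imaging damage poor explanations for the difference.

The main question is whether the two populations really start alike. A yes-or-no count saturates, so both could score 90% even if the truncation puts more myosin into each fiber. Those fibers would then stay visible longer at the same fractional rate of loss. As a rough illustration, if wild type reaches 50% of cells at 40 minutes and its fiber signal halves every 20 to 30 minutes, delaying that point to 80 minutes would require about 2.5 to 4 times as much starting signal. That is a lot at equal expression, although a smaller excess could contribute. Either way, the tailpiece would be favouring the disassembled state.

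A second limit is that a stress fiber is a composite structure. Its persistence reflects myosin filament exchange, actin binding and bundle stability, so the count does not directly measure molecules leaving a filament. Since the only designed difference is in the tail, far from the actin-binding head, altered filament stability is nevertheless the most economical explanation.

The result would support saying that the nonhelical tailpiece promotes efficient disassembly of myosin IIA-containing stress fibers after ROCK inhibition, consistent with its removal stabilising myosin filaments. It is not absolutely required, since the truncation also falls from 90% to 50%. The counts would not establish a molecular off-rate or a role for tailpiece phosphorylation. Measuring fiber intensity in the existing movies, normalised to each cell's starting value, would show how much of the persistence comes from slower loss and how much from greater initial assembly.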